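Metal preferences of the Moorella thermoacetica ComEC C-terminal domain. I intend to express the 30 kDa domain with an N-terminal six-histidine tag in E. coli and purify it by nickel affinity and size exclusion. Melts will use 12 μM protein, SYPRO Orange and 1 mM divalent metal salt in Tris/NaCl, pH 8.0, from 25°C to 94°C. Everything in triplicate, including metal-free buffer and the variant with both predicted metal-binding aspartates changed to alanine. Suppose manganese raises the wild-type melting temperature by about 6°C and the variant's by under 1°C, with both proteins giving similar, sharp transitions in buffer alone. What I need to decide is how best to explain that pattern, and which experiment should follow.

Let's start with why a melting temperature rises. A ligand stabilises a protein when it binds the folded state better than the unfolded one. Here manganese gives us about 6°C, and removing two predicted ligands takes nearly all of that away.

Could the histidine tag be doing the binding? It does bind divalent metals, but manganese only weakly compared with nickel or copper, and a flexible tag should bind about equally before and after the domain unfolds. More decisively, both proteins carry the same tag. It would have to supply most of the 6°C in one and under 1°C in the other, so we can put any tag effect, along with general salt or dye effects, within that small residual shift.

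Could the variant simply be misfolded and unable to respond? Its sharp transition, similar to the wild type's in buffer, argues strongly against that. We can't exclude a local rearrangement, but losing two coordinating carboxylates explains the result more simply.

Our best reading is therefore that manganese binds and stabilises the folded domain at a site that depends on one or both aspartates. That doesn't yet establish manganese as the physiological or catalytic metal, since shifts at a single 1 mM concentration don't rank affinity or activity.

Next we should test whether the site supports catalysis, by comparing identically purified wild type and variant in a nuclease time course on single- and double-stranded DNA. We would include manganese, no added metal and EDTA, with the other metals alongside to establish preference. Manganese-dependent cleavage by the wild type that disappears in the variant would link this binding site to nuclease activity. If we also need affinity and stoichiometry, calorimetric titration can follow.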